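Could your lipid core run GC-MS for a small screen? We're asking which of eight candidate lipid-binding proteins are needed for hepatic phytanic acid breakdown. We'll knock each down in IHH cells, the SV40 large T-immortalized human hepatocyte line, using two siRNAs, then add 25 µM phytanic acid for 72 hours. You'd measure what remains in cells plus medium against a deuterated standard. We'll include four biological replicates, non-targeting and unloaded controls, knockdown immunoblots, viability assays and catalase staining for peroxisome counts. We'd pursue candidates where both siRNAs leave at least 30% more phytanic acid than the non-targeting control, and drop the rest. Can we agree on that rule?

Once the phytanic acid goes into the medium, some will stay bound to albumin, some may stick to plastic, and some will enter the cells. Pooling cells and medium means that uptake alone won't look like breakdown, and your unloaded controls cover any contribution from serum.

Inside the cell it becomes phytanoyl-CoA, which can either undergo peroxisomal alpha-oxidation or be stored in triglycerides and phospholipids. If we measured only the free acid, storage would look like degradation, a particular problem when you are knocking down lipid-binding proteins. The deuterated standard corrects for extraction losses, but only hydrolysis will recover that esterified pool.

The larger uncertainty is how much gets oxidized at all. Immortalized hepatocytes can lose much of their specialized metabolism, and catalase staining shows that peroxisomes are present without showing that this pathway is active. If control cells break down 10% of the dose, they leave 90%, and even a complete block leaves only 11% more. To reach your threshold, controls must consume at least 23% with a perfect block, or about 40% if knockdown halves a first-order rate. Below that, you could drop all eight candidates despite convincing immunoblots, healthy cells and tight replicates. None of your listed controls would reveal why, because none measures disappearance from the starting dose or the effect of blocking the pathway.

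So I can't agree to the rule yet. We can run the GC-MS, hydrolysing the samples to measure total phytanic acid, but first send us one small pilot comparing non-targeting siRNA with a verified knockdown of PHYH, the pathway's hydroxylase, harvested at zero and 72 hours. If controls consume a substantial share and PHYH knockdown leaves comfortably more than 30% extra, run the screen with your rule. If not, this readout can't justify dropping candidates, and we should switch to measuring product formation from labelled phytanic acid, in more metabolically competent cells if IHH makes too little.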